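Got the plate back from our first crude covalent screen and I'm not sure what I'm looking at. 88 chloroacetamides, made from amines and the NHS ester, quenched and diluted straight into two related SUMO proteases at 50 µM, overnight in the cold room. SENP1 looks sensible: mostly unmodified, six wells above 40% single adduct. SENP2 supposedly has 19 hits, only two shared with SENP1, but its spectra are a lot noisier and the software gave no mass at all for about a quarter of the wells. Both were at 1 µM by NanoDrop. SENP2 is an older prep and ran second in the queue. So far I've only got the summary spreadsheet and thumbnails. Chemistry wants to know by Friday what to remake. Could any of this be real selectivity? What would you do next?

Some could be real, but I wouldn't claim selectivity yet. With a quarter of the wells failing, many of SENP2's 19 hits are probably noise assigned as adducts. Provisionally give chemistry the six SENP1 hits, prioritising the two shared ones.

I'd consider three causes, in this order:

- The older SENP2 may have aggregated or degraded, leaving little intact protein despite the NanoDrop reading. Spin the stock, remeasure it, and check a gel and an untreated spectrum. Repurify or replace it if it's poor.
- The column or source may have fouled during the queue. Failures that increase with injection order suggest this, or protein deteriorating while waiting. If a fresh protein standard also looks bad, wash the column, clean the source and divert the early eluate to waste.
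- The crude mixtures may be precipitating SENP2. Suspect this if DMSO controls look good and the same wells fail on repeat, and try 10 to 20 µM. If you quenched with hydroxylamine, also test that alone overnight, as it can cost one protein its signal while sparing a close relative. If it's responsible, rescreen SENP2 unquenched, provided an unquenched amine-free blank leaves it mostly unmodified, and reject multiple labelling. Comparing quenched and unquenched screens won't establish selectivity.

Get the raw files today and inspect the hit wells and controls. A believable hit has a clean charge envelope and a shift matching that well's compound minus HCl. The same shift across unrelated wells suggests a shared contaminant. In particular, +76 Da points to chloroacetylation by leftover NHS ester, which needs less ester or a better quench that the protein tolerates.

Then repeat the 23 distinct hits against both proteins under the original conditions, in duplicate, alternating injections and including DMSO and an amine-free reaction blank. Add a brief N-ethylmaleimide control or a SUMO-AMC activity check, because an oxidised catalytic cysteine in old SENP2 would make compounds look falsely SENP1 selective. If the spectra remain poor, use SUMO-AMC inhibition to rank them.

On Friday, submit the SENP1 hits that survive inspection, plus any SENP2 hits that repeat cleanly. Save selectivity claims for time courses with purified compounds and two demonstrably active enzymes.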